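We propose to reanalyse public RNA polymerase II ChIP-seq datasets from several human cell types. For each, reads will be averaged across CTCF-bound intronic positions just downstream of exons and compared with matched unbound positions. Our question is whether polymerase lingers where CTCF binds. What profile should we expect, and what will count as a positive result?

We expect a two- to threefold bump because input chromatin already over-represents these positions. It survives mappability correction and comparison with matched controls, and sparse IgG may not reveal it.

For every dataset, we will profile same-protocol, similarly deep input at bound and unbound positions, then compare deduplicated ChIP-to-input ratios. Without such input, bumps will be called read accumulation of undetermined origin. Exceeding input will not itself establish occupancy. We will count a result as positive only if no input dip explains it and nascent transcription independently shows a coincident sense-strand peak.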